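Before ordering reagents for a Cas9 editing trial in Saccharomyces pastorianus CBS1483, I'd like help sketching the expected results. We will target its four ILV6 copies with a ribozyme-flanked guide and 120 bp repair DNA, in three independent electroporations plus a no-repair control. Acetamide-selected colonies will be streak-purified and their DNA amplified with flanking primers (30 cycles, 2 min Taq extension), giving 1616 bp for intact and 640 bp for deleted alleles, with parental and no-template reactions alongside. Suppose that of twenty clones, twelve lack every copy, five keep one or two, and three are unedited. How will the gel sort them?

The gel should sort them into three groups. The twelve complete deletions will give only the 640 bp band, the five partial deletions will give both 640 and 1616 bp, and the three unedited clones will give only 1616 bp, like the parent. The no-template lane should be empty.

The hardest case is a clone with one intact copy and three deleted ones, because PCR favours the shorter product. Could that clone pass for a complete deletion? The intact allele starts as a quarter of the template, and each of its products binds about 2.5 times as much stain, so without bias the two bands would be almost equally bright. As a rough estimate, a 5 to 10% disadvantage per cycle over twenty or so exponential cycles would leave the upper band at a tenth to a third of the lower band's brightness, which is still visible on a normally loaded gel. Losing it would take a much larger handicap, such as too short an extension, and two minutes is enough for Taq to copy 1.6 kb. The parental lane will confirm that the long product amplifies.

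Streak purification also means that two bands should reflect different alleles within one clone. Score any 1616 bp band as a retained copy, even if it is faint. The five partial clones will be recognisable as a group, although endpoint brightness will not reliably separate one surviving copy from two.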